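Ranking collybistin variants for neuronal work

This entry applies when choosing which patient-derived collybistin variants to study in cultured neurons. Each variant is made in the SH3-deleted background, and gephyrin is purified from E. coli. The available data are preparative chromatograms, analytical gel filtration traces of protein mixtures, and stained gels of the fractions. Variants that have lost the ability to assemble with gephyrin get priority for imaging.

1. Reserve gephyrin's higher oligomers, around 1.2 MDa, apart from its trimers. With trimers in plain buffer, even unmutated SH3-deleted collybistin elutes separately, so every variant would look defective.
2. Solubilize dried Folch fraction I brain lipids in 1% dodecyl maltoside (DDM) buffer. Either lipids or higher oligomers permit assembly, and together they give the strongest signal.
3. Try unmutated collybistin against both pools, with and without lipid, because experience across batches is limited. Use about 17 µM of each component, chill on ice for 30 minutes, and centrifuge.
4. Separate on Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl. Include 0.01% DDM for lipid samples to maintain micelles. Proceed once both proteins reach the void.
5. Assay all variants with one oligomer pool and one lipid stock, since changing either can mimic a mutation's effect.
6. Run each protein alone with micelles, because lipid itself shifts collybistin.
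7. Rank by collybistin's void band intensity divided by its total across void, free gephyrin and free collybistin fractions. A low share indicates poor stable assembly, although weak binding may remain.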